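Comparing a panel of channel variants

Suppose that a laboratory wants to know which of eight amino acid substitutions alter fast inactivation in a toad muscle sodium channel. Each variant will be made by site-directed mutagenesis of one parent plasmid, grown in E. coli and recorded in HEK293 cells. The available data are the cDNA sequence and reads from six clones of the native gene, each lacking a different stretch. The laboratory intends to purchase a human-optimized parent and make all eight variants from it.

The comparison depends on a parent that survives repeated growth in bacteria. Every variant requires another transformation, and a deletion acquired along the way could be mistaken for a substitution that abolishes current. The assorted gaps in the native clones suggest that this gene is unstable.

Ordinary codon optimization may leave it so. Such software pursues expression, and its output can still contain repeats or cryptic bacterial promoters. Cells with deleted plasmids may then overtake the culture. The parent should therefore be designed to share as little nucleotide sequence with the native gene as possible while specifying the same protein.

Begin with a reference read directly from PCR products of cDNA, because bacterial clones may already be altered. Replace each codon with its most dissimilar synonym, resolving ties away from any version that has failed. Next, remove newly created repeats, promoter-like motifs, extremes of GC content and clusters of rare codons. Score each candidate as follows:

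Identity = bases matching the native gene / coding length

No safe cutoff is known, so choose the lowest practical score. Verify the translation, and have the design synthesized without the supplier's automatic optimization. If a conventional version has already been bought, screening more colonies at 30 °C in a strain for unstable DNA is a cheap interim measure, but continued rearrangement calls for resynthesis.

Start mutagenesis only after the parent has survived regrowth intact. Digest and completely sequence each variant preparation, since a read across the mutation misses distant damage. Include mock-transfected cells and establish that the parent gives enough current for fitting inactivation curves, because stable genes can express poorly.

This strategy rests on limited experience with two related frog genes, and its mechanism is unproven. Many sodium channels do not need it, and it is unsuitable for questions about native codons or RNA regulation.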